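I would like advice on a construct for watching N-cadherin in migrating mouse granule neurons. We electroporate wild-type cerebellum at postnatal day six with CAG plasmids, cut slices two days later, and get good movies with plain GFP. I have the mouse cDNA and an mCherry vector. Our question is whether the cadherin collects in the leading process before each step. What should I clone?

Join the signal peptide, prodomain and EC1 to EC5 and the transmembrane segment, omitting EC2–EC4. After the next few charged residues, substitute mCherry for the tail. Both deletions matter. Excess intact cadherin can halt neurons, while a non-adhesive version retaining its tail resembles a migration-blocking dominant negative. The doubly trimmed protein instead tracks resident cadherin by lateral association. Experience comes from zebrafish with timed induction, so under CAG, compare your brightest cells with your GFP controls. Also confirm that it overlaps and co-immunoprecipitates with differently tagged, intact N-cadherin.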